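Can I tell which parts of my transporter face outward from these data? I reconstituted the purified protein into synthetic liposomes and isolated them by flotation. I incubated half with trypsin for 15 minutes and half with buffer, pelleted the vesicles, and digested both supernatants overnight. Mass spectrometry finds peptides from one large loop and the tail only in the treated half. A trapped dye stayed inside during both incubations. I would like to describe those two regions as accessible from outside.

Yes, you can use the usual treated-minus-control reading.

The situation that calls for more caution involves living cells that export soluble proteins. Washed flagellated bacteria, for example, can yield FlgM after brief trypsin exposure and little or none without it, even if both supernatants are digested overnight. The protease can alter release or recovery of secreted material, so a protein found only after treatment need not have been on the surface.

You have one purified membrane protein in synthetic vesicles, with free protein removed by flotation. Nothing is exporting protein, and there is no store of soluble protein waiting to be released. Cleavage of the transporter is the straightforward source of your peptides.

I would finish the analysis this way.

1. Confirm that the two halves contained equal amounts of vesicles and were pelleted identically. Otherwise, unequal carryover could imitate cleavage.
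2. Check that both supernatants had the same fresh trypsin digestion. This lets the control reveal any transporter that failed to pellet.
3. Use dye retention as your integrity check. If the vesicles held a small dye throughout treatment, trypsin is very unlikely to have entered them.
4. List the peptides found reproducibly in treated samples from independent reconstitutions, and remove those found at similar levels in the controls.
5. Map the remaining peptides onto the transporter and label those regions as accessible to external trypsin.

Keep two ordinary limits in mind. Transporters can insert into liposomes in both orientations, so your result shows that each region faces outward in at least some molecules. It does not establish their orientation in a cell. Also, leave regions without peptides unassigned, since an exposed fold may resist cleavage or give peptides that are hard to detect.

With that wording, your conclusion is justified, and secretion controls would add nothing.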